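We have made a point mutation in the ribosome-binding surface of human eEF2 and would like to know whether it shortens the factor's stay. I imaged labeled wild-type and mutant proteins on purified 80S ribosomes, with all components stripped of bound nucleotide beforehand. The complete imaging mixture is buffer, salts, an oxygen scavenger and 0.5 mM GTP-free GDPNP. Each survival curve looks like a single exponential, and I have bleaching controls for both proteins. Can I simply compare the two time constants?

Yes, you can. I would hesitate if GTP were present alongside the analog. In such mixtures, bacterial EF-G appears to end its stall by taking up GTP while still bound, and a changed dwell could reflect altered competition between the nucleotides. Your imaging mixture contains no GTP, so that exit is closed and an analog:GTP series is unnecessary.

For each protein, add up the observed bound time, including events still running when recording stopped. Subtract the minimum detectable duration from each event as you do so. Divide the number of observed disappearances by this total to get the loss rate. Subtract that protein's bleaching rate and take the reciprocal to obtain its residence time. If bleaching accounts for most of the loss, repeat with dimmer illumination.

Next, divide the mutant residence time by the wild-type value, and estimate a 95% interval by resampling independent experiments. An interval entirely below one supports a shorter stay for the mutant. State that the comparison was made in 0.5 mM GDPNP.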